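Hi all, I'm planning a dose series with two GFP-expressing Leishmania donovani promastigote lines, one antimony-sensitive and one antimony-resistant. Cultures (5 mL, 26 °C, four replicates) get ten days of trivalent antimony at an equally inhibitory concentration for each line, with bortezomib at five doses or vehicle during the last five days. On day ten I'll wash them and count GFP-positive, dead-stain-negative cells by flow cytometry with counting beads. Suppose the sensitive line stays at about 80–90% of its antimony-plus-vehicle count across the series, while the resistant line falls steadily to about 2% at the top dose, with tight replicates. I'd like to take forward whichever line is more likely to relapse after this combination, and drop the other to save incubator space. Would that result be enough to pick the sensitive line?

Let's first see whether we would believe the difference. Unequal antimony pressure could distort it, but we have matched the inhibition and compared each line with its own vehicle control. A brighter GFP line shouldn't matter much if both are well clear of the gate, and beads give us cell numbers. Random washing losses are also a poor explanation for a steady dose response with tight replicates. So we can reasonably accept that bortezomib reduces the count of intact, fluorescent cells much more in the resistant line.

Now we need to ask whether that count predicts relapse, which requires survivors to multiply once treatment ends. GFP and dye exclusion tell us that a cell retains protein and an intact membrane. GFP is long-lived, and inhibiting the proteasome could prolong its persistence, so a cell that will never divide again can still pass our gate. The sensitive line's flat response might reflect dormant, tolerant cells that will wake up, or irreversibly damaged cells that haven't yet broken apart. Both would look the same on day ten, and our percentage doesn't tell us whether the antimony-only cells can recover either.

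Could the gap be large enough to ignore this? Assuming similar control counts, 80 to 90% against 2% is a 40 to 45-fold advantage, or between five and six doublings. At an assumed doubling time of twelve hours, that is under three days of growth. And 2% of a 5 mL culture can still be a great many parasites. If those recover promptly while the sensitive cells stall, our ranking would reverse. We can't predict that it will, but nothing we have measured excludes it.

So no, I'm confident this result wouldn't be enough to choose. We should keep both lines and, on day ten, put the washed cells into drug-free medium by limiting dilution, alongside their antimony-plus-vehicle controls. A few plates followed for three to four weeks will take little incubator space. We then take forward the line with more survivors capable of regrowth per original culture, treating that as our culture model of relapse.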